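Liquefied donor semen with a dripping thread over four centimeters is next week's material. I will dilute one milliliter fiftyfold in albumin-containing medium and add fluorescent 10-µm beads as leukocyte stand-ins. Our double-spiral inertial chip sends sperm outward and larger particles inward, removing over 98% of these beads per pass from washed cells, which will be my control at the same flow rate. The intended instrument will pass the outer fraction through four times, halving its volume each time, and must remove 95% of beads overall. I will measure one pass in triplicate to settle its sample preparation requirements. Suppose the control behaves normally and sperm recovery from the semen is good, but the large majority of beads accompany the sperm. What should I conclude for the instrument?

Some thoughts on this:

A normal control would make a faulty chip or wrong flow rate unlikely. Crowding is also a poor explanation, since even 100 million sperm per milliliter becomes two million after dilution, far below one percent by volume. That points us toward the seminal fluid.

If each pass splits the volume equally, unfocused beads should divide roughly equally too. A large majority going outward means something is steering or carrying them there. A four-centimeter thread indicates an elastic network, and strands surviving dilution could shift the focusing position or tether beads to sperm. Good sperm recovery is compatible with either.

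It is tempting to compound that result. If 80 percent of beads stay each time, four passes leave 41 percent, against our allowance of five. Halving the volume does not help by dilution, because dissolved material remains at the same concentration. But the calculation also assumes that the fluid comes out mechanically unchanged. Stringy semen loses its thread when forced through a needle, and our pump, tubing and narrow channels impose similar shear and stretching. A disrupted network diluted fiftyfold should reform poorly, so the first pass may itself prepare the sample for the second.

How much recovery would we need? After a first pass retaining 80 percent, the other three must each remove about 60 percent, since 0.8 times 0.4 cubed is about 0.05. Just one pass at the control's 98 percent would suffice. Triplicates of the first pass cannot reveal any of this, because each starts with unsheared material.

We should conclude only that the first pass fails on this material, leaving the instrument's preparation requirements open. The risk is adding an enzyme treatment or wash that recirculation makes unnecessary. I think later passes will probably improve, though I am less sure they will reach 95 percent overall. Next week we should run the outer fraction through all four passes, with the intended pump and timing, and count beads in both outlets after each.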